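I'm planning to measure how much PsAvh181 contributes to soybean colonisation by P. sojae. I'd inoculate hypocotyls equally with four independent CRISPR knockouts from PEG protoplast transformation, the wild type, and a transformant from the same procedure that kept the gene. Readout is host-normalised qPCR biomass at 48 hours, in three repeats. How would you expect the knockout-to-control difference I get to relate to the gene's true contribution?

Your qPCR responds to P. sojae genome copies relative to soybean copies, so anything that slows the pathogen can lower the signal. The obvious worry is that protoplasting, selection and regeneration leave lines generally unfit, which does happen in Phytophthora.

Consider what you would see if PsAvh181 contributed nothing. Any shared cost of the procedure would lower the gene-retaining transformant along with the knockouts, so it would drop out of that comparison. Accidental damage to individual lines would scatter the four knockouts. To mimic a consistent gene effect, all four would need similar unrelated defects that the control escaped, which is unlikely. A shared guide could cause a shared off-target edit, but that is also an unlikely explanation with a specific guide. Your single control transformant could itself be unusual, but the wild type lets you see that, and colony growth on plates is a cheap additional check.

The signal also includes DNA from leftover inoculum, which could shrink the difference, while loss of host DNA in rotted tissue could stretch it. These would matter if the pathogen had barely grown or the tissue had largely disintegrated. By 48 hours in susceptible hypocotyls, new growth should dominate the inoculum, and equal-length samples spanning the lesion should retain plenty of host DNA. I would expect modest effects on the size of the difference, with little chance of creating one from nothing.

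I would therefore expect the knockout-to-control difference to be a fair estimate of the gene's net contribution to colonisation in this cultivar at 48 hours, without substantial systematic inflation from transformation. Use the gene-retaining transformant as the main comparator and average across the four lines. If it matches the wild type and the knockouts cluster at, say, 40% of its biomass, report that losing PsAvh181 reduces colonisation by about 60% under these conditions.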